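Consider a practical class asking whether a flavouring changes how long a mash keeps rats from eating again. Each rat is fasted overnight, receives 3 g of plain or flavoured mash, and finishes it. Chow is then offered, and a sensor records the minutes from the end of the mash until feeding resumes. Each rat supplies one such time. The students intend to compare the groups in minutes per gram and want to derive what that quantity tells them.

Compare minutes per gram as planned. To see why, write fullness after eating as x = r + m, where r is leftover food and m is the meal. The wait is roughly a + bx, with baseline a and delay per gram b, so the ratio equals (a + br)/m + b. During free feeding, r and m vary, distorting the ratio and making it necessary to reconstruct fullness. Here the fast makes r essentially zero, and m is always 3 g. The ratio is therefore just the wait divided by three, and it fairly compares total delay after this meal.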